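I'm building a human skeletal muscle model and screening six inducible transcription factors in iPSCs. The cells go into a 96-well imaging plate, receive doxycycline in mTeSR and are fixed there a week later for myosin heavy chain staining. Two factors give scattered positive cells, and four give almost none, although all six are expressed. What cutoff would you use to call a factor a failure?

No cutoff on this plate can separate an ineffective factor from one held back by its medium or by staying in its original well. Endothelial programming shows how much these can matter: base medium can shift ETV2 conversion about threefold, and sparse replating can turn an apparently inactive SOX17 culture into one approaching half positive. Whether your muscle factors respond similarly is something you need to test.

Cross two handling routes with three bases, namely mTeSR, LaSR basal and plain DMEM/F12. In one route, the cells stay put. In the other, release them with Accutase after two days of induction and transfer about 18,000 cells/cm² onto laminin-511 fragment, with 5 µM Y-27632 and uninterrupted doxycycline. These settings are borrowed from SOX17, so include a higher and a lower density.

Keep supplements and fixation day the same, with uninduced wells for every combination. Record myosin-positive cell numbers as well as percentages, dividing the numbers by the fraction transferred. Call a factor a failure once it stays near background throughout and changing induction length also fails to help.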